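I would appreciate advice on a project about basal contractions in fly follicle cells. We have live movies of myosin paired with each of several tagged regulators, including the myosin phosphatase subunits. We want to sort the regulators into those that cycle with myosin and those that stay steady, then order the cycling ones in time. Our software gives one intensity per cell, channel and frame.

Before calling anything steady, give each cell a second readout at its myosin patch. One value per cell will catch Rho kinase, whose basal amount rises and falls. It can misclassify the phosphatase, which concentrates at the patch at the expense of the surrounding surface and leaves the average almost unchanged. Any mask spanning most of the cell suffers similar cancellation.

Build a time average of myosin from centroid-aligned frames. Using only that image, draw a small box inside the brightest medial patch's half-maximum contour, avoiding junctions, and hold it still relative to the cell. Sizing is not standardized, so find the smallest box giving a consistent delay and apply that rule to every regulator.

Bleach-correct and mean-normalize the box and cell traces. The first autocorrelation peak beyond zero gives the period. The peak of corr[myosin(t), regulator(t + τ)] gives the order, with followers at positive τ.

Then use three categories: cycling at both scales suggests recruitment, cycling only locally suggests redistribution, and cycling at neither means no oscillation was detected. Check apparent positives against an inert fluorophore.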